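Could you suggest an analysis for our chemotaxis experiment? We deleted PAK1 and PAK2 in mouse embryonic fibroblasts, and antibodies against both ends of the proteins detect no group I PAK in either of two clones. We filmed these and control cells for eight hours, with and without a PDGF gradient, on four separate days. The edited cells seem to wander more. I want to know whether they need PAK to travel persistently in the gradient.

Compare the knockouts directly with the controls, and read a reproducible loss of the gradient response as a need for PAK protein.

That reading becomes risky when PAK is present but catalytically inactive, as with kinase inhibitors or a kinase-dead mutant. In fibroblasts, the inactive protein appears to accumulate as a scaffold and drive excess PI3K signalling, which may swamp a gradient. Results differ between labs, so anyone using those tools should check phospho-AKT and cortactin rings in their own cells and test PI3K co-inhibition. Your blots show neither full-length PAK nor fragments. There is nothing to accumulate, so the ordinary analysis will do.

1. Code the movies so that whoever tracks them cannot tell the genotype. Apply the same exclusion rules for dividing and colliding cells throughout.
2. Trim the tracks to equal durations, using the same frame interval.
3. Calculate each cell's persistence as net displacement divided by path length.
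4. For each line on each day, subtract mean persistence without the gradient from mean persistence with it. This gradient response is your main result, because it separates a failure to respond to PDGF from a general tendency to wander.
5. Compare each clone's response with the control's, paired by day, and report the difference with a confidence interval. Treat the four days as your replicates.
6. Report speed and alignment with the gradient separately, since a straight track can still point the wrong way.
7. Check that the clones agree and, as with any knockout, confirm that restoring wild-type PAK at roughly normal levels repairs the defect.

If the difference holds, conclude that these cells need group I PAK for normal gradient-induced persistence. Keep the claim about the protein, because deletion removes its binding and catalytic functions together.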